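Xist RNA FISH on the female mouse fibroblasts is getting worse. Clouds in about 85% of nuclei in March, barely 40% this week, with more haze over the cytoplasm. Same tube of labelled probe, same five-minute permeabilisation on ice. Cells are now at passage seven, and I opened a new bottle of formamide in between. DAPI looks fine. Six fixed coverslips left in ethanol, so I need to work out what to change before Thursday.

I'd replace the formamide first, along with the hybridisation buffer and washes made from it. It is your one known reagent change, and poor formamide can both weaken signal and raise background. Borrow deionised formamide that is working for someone else, and make fresh 50% formamide in 2× SSC at pH 7.0 to 7.4.

If that isn't it, these are the next suspects:

- The probe may have deteriorated through thawing or light exposure, giving dim clouds and haze. Use a fresh aliquot or label more, and store it in single-use portions.
- RNase or long storage may have damaged the RNA, which DAPI won't reveal. Use fresh solutions, with 2 mM vanadyl ribonucleoside complex during permeabilisation.
- The cells may have changed. Primary mouse fibroblasts are often senescing by passage seven, becoming flat and autofluorescent, and cultures that grow through can lose the inactive X. Bright clouds in some nuclei and none in their neighbours would favour X loss. Either way, return to passage two or three.

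Tonight, hybridise three coverslips from the same batch overnight at 37°C: one with your current reagents, one with replacement formamide and the old probe, and one with replacement formamide and fresh or proven probe. Wash three times for five minutes at 42°C in 50% formamide/2× SSC, then likewise in 2× SSC. Score 100 nuclei each at identical exposures, and look in an unused channel too, since haze there suggests autofluorescence.

If the second coverslip recovers, it was the formamide, and if only the third does, it was the probe. You then have three left for the working condition. If none recovers, suspect the cells or their preparation, and don't count on the remaining three.

Thaw an early vial today so that you have that fallback for Thursday. Permeabilise for five to seven minutes in fresh, cold CSK buffer with 0.5% Triton, then fix for ten minutes in fresh 4% paraformaldehyde.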